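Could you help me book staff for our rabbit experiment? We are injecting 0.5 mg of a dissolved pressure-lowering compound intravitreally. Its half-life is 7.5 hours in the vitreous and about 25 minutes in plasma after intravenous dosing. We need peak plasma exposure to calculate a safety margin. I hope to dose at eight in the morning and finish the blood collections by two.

Book overnight cover. Despite rapid clearance, your compound could peak at 10–24 hours if it lingers between vitreous and bloodstream. Other groups have seen both early and late peaks, so check yours directly.

First, simulate immediate transfer alongside a transit compartment draining at 0.03, 0.09 and 0.28 per hour, bracketing your vitreal rate. Next, collect at 0.5, 1, 2 and 4 hours, every four hours until 24, then at 36 and 48. Finally, fit only the transit rate, keeping your measured eye and systemic constants, and see which model follows the curve.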